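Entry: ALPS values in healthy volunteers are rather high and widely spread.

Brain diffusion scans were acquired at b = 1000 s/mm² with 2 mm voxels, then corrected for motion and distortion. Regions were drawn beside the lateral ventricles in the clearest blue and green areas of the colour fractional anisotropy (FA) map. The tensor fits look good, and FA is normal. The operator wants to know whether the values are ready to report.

Suspect left–right fibres running through the regions. They raise Dxx, which supplies the numerator of ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), and can add roughly a tenth to the index. Colour shows only the dominant direction and FA hardly changes, so neither clears a voxel.

To fix this, divide the middle tensor eigenvalue by the smallest, and black out a copy of the colour map wherever λ2/λ3 exceeds 1.8. This cutoff is empirical, so check on pilot scans that it darkens known crossings and spares coherent tracts, then hold it constant.

With participant details hidden, select the slice through the ventricle bodies where blue and green separate best. Put a 2 × 2 voxel region in each band on both sides, clear of black voxels and lesions.

Report these values beside those placed independently on the ordinary map. They should be lower and usually tighter, although masking causes some of that drop by construction. Sparse or shallow crossings escape the mask, and neither index is a validated glymphatic measure.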